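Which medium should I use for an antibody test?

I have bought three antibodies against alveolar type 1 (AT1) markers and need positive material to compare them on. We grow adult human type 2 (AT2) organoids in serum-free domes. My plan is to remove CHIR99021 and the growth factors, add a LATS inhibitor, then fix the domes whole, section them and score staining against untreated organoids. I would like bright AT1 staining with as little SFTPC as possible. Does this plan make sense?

**Best answer**

Staining in a section comes from the protein that cells held at the moment of fixation. Your signal therefore depends on how strongly the medium induced the markers and how well they were preserved. Removing Wnt activators and growth factors while activating YAP through LATS inhibition gives strong AT1 markers and loss of SFTPC staining, which is what you want.

That recipe causes trouble when cells must come out alive and single, as for sorting or metabolic assays. Adult organoids can turn small, compact and vacuolated, and then resist gentle dissociation. For such work, people should add the inhibitor to complete expansion medium and accept a mixed, largely transitional culture. You are fixing the domes whole, however, so there is no dissociation for the cells to survive. Go ahead with your plan.

1. Expand the organoids for about ten days, so that each section contains enough material.
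2. Reserve matched domes in expansion medium without the LATS inhibitor. These provide your AT2 comparison.
3. Switch the remainder to your withdrawal medium with the inhibitor. If you have no established dose, 10 µM TRULI is a starting point to check on spare domes.
4. Feed every two to three days for the period your differentiation protocol specifies.
5. Fix, embed and section both groups together, so that processing differences do not masquerade as induction.
6. Stain neighbouring sections with each candidate antibody, an established AGER antibody and SFTPC. Include a control without primary antibody.
7. Image treated and untreated sections at identical settings for each antibody, and favour the one that gives the expected localisation with the least background.

The treated organoids may look small and dense, and you should not expect the flat shape of AT1 cells in lung tissue. Neither prevents you from comparing antibodies. Keeping the complete medium would only leave more AT2 cells in your positive control.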